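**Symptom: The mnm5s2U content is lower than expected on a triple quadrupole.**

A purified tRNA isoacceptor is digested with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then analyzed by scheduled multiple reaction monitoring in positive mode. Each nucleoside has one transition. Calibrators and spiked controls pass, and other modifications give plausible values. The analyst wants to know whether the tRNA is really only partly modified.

**Possible cause:** The instrument records only the precursors it is given. Prolonged treatment with these enzymes can release some mnm5s2U as an unidentified product with 154 Da of extra mass, and some can remain bound to uridine as a dinucleotide. Spiked controls pass because they need no cleavage. Simply adding enzyme is unreliable, as cutting the dinucleotide apparently feeds the heavier product.

**Check:** Old files cannot show unmonitored ions. Reinject with full scans or unscheduled selected ion monitoring covering m/z 304.1, 610.1 and especially 458.1 throughout the run. Examine isotope patterns, acquire product-ion spectra to find modified-base fragments, and rule out peaks present in an enzyme-only injection. Local confirmation matters because the existing evidence is qualitative, negative-mode work from one laboratory.

**Remedy:** Build transitions for confirmed forms. Convert each area with its own response factor, sum the amounts, and verify that the sum is independent of digestion time and enzyme dose. Treating the transitions as equally sensitive is only semiquantitative. If appreciable forms remain uncalibrated, report a lower bound and do not conclude that the tRNA is undermodified.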